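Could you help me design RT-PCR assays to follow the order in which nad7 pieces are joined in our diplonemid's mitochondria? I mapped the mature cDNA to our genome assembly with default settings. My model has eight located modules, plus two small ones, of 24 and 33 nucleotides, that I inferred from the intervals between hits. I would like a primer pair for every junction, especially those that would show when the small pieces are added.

Your two small modules have no genomic location, so some of those junctions may not exist. Clustered A-to-I and C-to-U editing can make aligners drop the ends of ordinary modules. Before ordering primers, take roughly 50 genomic bases beyond each neighbouring hit, facing the gap in transcript orientation. Continue both alignments without gaps, letting DNA A match cDNA G and DNA C match cDNA T. Wherever this fills the interval, enlarge the neighbours and target their single junction, or you could mistake editing for joining. Leave any unexplained interval unassigned for now.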